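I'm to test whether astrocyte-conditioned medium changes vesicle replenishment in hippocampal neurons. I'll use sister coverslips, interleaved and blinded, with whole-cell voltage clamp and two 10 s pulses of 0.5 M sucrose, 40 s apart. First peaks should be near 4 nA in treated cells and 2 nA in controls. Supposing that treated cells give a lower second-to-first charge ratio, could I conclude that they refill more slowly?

Batch variation is the obvious objection, but interleaved sister coverslips cover that.

What bothers me is that my stimulus hits the means of measurement too. Weaken the route by which something shows itself, and it seems diminished. Spinally injured mice lacking alpha-synuclein can walk worse despite keeping more nerve fibres, probably because the dopamine drive needed to use them is weak.

My route is the pipette connection. Sucrose can roughly double its access resistance by the second pulse, though that size is thinly documented. The lost driving force costs larger currents more, so my treated cells could look slower with identical refilling.

So I couldn't conclude it yet. I'll measure access resistance with a 5 mV hyperpolarizing step about 100 ms before each pulse, then plot recovery against first peak times resistance rise. If it falls, I'll reduce the currents with a partial block by a slowly dissociating antagonist, which should raise artificially low ratios. I'll report uncorrected ratios as relative recovery, never as fractions refilled.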